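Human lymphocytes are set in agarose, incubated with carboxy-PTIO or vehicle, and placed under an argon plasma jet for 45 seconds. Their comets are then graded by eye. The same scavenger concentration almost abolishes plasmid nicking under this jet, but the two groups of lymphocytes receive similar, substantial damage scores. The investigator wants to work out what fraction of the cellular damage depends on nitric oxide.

Below saturation, approximate the vehicle score as V = B + D, where B is background and D is plasma damage. A scavenger prevents a fraction p of D but may add its own damage R, giving S = B + R + (1 − p)D.

Thus S − V = R − pD. Equal scores cannot distinguish an inactive scavenger from a protective but harmful one. Plasmid cannot supply R, since it lacks metabolism, membranes and nucleases.

Unexposed, identically incubated lymphocytes can, because V₀ = B and S₀ = B + R. Substitution gives p = 1 − (S − S₀)/(V − V₀).

Additivity cannot be trusted in badly injured cells, however. Carboxy-PTIO alone can yield about 60% lymphocyte damage that plasma leaves unchanged, making p spuriously equal one. Evidence from other systems is mixed, so measure S₀ yourself first.

If it exceeds buffer beyond replicate variation, find milder conditions that still protect plasmid, or change scavenger. With low, matching baselines, estimate p at several exposures in three independent experiments, and confirm with an unrelated scavenger. Otherwise, nitric oxide's cellular role remains undetermined.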